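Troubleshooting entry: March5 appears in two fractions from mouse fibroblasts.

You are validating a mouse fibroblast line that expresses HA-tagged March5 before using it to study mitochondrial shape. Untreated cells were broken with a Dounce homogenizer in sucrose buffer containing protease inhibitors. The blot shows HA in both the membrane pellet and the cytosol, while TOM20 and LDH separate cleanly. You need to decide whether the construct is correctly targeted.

Do not reject the line on this blot. Despite its four transmembrane segments, a substantial share of March5 can leave mitochondria during fractionation while TOM20 stays behind. The ATPase p97/VCP may keep extracting it after lysis, which protease inhibitors would not prevent.

1. Repeat the preparation with the p97 inhibitor NMS-873 in the lysis buffer, starting at 10 µM, alongside a vehicle control. Leave the cultures untreated and work quickly on ice.
2. Clear the nuclei, collect pellets at 3,000 × g and then 100,000 × g, and save the last supernatant.
3. Blot equal cell equivalents of input and fractions for HA, TOM20, PMP70 and LDH.
4. Divide the supernatant's HA signal by the total in all three fractions. That total should match the input.

A smaller value with inhibitor suggests release after lysis. If nothing changes, titrate the drug and check whether the soluble band grows as the homogenate stands. The inhibitor's own benefit is unproven, and mouse cells may behave differently from human cells, so confirm targeting by imaging intact fibroblasts.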